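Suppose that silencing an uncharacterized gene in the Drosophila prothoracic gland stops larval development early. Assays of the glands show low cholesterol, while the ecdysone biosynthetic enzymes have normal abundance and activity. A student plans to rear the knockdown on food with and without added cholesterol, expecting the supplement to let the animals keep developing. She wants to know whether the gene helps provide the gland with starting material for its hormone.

**1. When would improvement on cholesterol be weak evidence about supply?**

It is weak evidence when RNAi has lowered the activity of the ecdysone pathway as a whole. Extra cholesterol then brings most larvae to a small second instar, a stage that some reach anyway. Because that gain does not locate the fault, rescue is normally assessed at the third instar, with ecdysone as the benchmark.

**2. Does that concern apply to these glands?**

It does not. Their enzymes are present and working normally, which excludes broad weakening, and their cholesterol is measurably low. The straightforward interpretation of cholesterol rescue therefore holds, and she does not need a panel of later intermediates to justify it.

**3. What should she do and conclude?**

She should rear knockdown and control larvae in replicate on cholesterol and on matching vehicle food, record the furthest stage reached, and follow their growth. A supply defect predicts that the supplement will restore normal development. On seeing that rescue, she should conclude that the gene supports the gland's cholesterol supply and investigate how it does so.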